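A band at half the expected mass can send a good protein sample to the bin. Some complexes, after treatment with the chemical linker DSSO, stay assembled in solution but divide when driven through a gel. The chemical possibly loosens a joint that the journey then breaks.

Plant microscopists have a comparable problem. Rice leaves that are briefly preserved and then soaked to transparency can lose the glow of their fluorescent markers, possibly because too little preservative gets in. Marked cells go uncounted. The mechanisms may differ, but each time something is lost in handling and the specimen gets the blame.

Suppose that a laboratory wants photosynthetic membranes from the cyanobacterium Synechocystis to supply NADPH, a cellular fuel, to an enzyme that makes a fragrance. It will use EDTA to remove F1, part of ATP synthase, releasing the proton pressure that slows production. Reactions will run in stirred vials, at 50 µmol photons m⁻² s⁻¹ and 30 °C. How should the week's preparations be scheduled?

The timetable depends on what survives the EDTA, which, like the gel and the soak, does more than intended. Along with F1 it removes phycobilisomes, the antennae that collect light. Under such modest lighting, the membranes gain only about 35%, and raising the dose seems useless. The laboratory could easily settle for about half of the available output.

Here, unlike in the leaf, the missing part can be put back, so the week should begin with purifying phycobilisomes, including a 16-hour spin through a sucrose gradient. Once they are ready, strip the membranes with 10 mM EDTA for an hour in the cold, sonicate, and allow two hour-long washes in magnesium buffer. Add antennae containing about 18 µg of the pigment protein phycocyanin per 5 µg chlorophyll, wait 20 minutes in darkness, and spin down the membranes. Book the enzyme reactions last, expecting NADPH at roughly twice the unstripped rate.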